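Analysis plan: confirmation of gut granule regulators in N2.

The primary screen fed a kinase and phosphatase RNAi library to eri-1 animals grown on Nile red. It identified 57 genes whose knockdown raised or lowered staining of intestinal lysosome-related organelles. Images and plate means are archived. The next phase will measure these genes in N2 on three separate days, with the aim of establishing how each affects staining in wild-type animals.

We will treat reversal of direction as a predicted outcome with its own category and follow-up. Many effects should weaken in N2, while a few may change sign, sometimes strongly. A model that only scales down eri-1 effects would misread these as errors. We provisionally budget for about one hit in twenty or more, although support for that figure is slight and our retest will supply the local rate.

Design. Both strains will be grown in parallel and imaged at matched stages. All tests will be two-sided, and no gene will be excluded for contradicting the screen. Each run will include empty vector, along with pgp-2 and glo-3 RNAi, which should reduce staining in both strains.

Estimation. Each effect will be log2(knockdown signal / same-strain empty-vector signal), with a confidence interval based on independent replicates. N2 effects will be plotted against eri-1 effects, showing the identity line and both zero axes. Correlation alone will not count as evidence of transfer.

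Classification. Genes with a clear effect in the original direction will be called retained or weakened according to size. Genes whose two intervals fall on opposite sides of zero will be called reversed and confirmed in a separate experiment. The remainder will be unresolved.

Follow-up. Images of each reversed gene will be reviewed for arrest, reduced size and intestinal damage. We will then titrate its RNAi bacteria with empty-vector bacteria in eri-1. Appearance of the N2 direction at lower doses will favor opposite effects of partial and severe depletion. Failing that, gut-restricted and neuronal knockdown will be compared to test for opposing tissue roles. Intestine-specific genes remain eligible for follow-up.

Reporting. Reversed genes will be named positive or negative regulators only after a mutant or tissue-specific rescue has been examined. Both mechanisms are hypotheses, and batch variation and eri-1 physiology will be discussed as alternatives.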